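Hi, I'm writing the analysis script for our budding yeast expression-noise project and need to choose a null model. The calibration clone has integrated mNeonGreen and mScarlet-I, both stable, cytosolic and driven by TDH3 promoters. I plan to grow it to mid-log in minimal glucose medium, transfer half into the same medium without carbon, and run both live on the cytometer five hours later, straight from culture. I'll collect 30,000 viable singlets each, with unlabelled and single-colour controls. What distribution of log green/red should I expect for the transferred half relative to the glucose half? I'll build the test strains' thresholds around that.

My starting expectation is a single narrow peak, since matching promoters cancel much of the shared variation and stable proteins should persist for five hours. The controls handle autofluorescence and spillover, both small concerns with such bright reporters. Continued maturation after synthesis slows should favour the slower red protein, but that would mostly move the peak.

These cells are measured live without carbon, though, so fluorescence also reports their internal chemistry. Glucose withdrawal reduces proton pumping, and minimal medium is acidic, so cytosolic pH can fall to around 6 or below. With a pKa near 5.7, mNeonGreen should dim more than mScarlet-I, whose pKa is somewhat lower. The ratio then becomes partly a pH measurement.

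Would every cell acidify equally? I doubt it. Cells growing on glucose differ in their readiness to respire, and abrupt withdrawal could separate those that maintain ATP and pH from those that arrest and acidify deeply. Both can retain intact membranes and pass a viability gate. Running them straight from culture preserves that difference, which could produce two populations with identical reporter amounts.

I would expect the transferred half to shift towards lower log green/red and broaden, quite possibly into two peaks, with one nearer the glucose value and another below it. I am fairly confident of the direction, but less sure whether the lower population will resolve or form a shoulder. I would use an empirical null from the starved calibration clone, allowing two components, rather than a shifted Gaussian. Before fixing thresholds, I would clamp a starved aliquot to neutral internal pH and see whether the extra spread collapses, since any spread that does is not expression noise.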